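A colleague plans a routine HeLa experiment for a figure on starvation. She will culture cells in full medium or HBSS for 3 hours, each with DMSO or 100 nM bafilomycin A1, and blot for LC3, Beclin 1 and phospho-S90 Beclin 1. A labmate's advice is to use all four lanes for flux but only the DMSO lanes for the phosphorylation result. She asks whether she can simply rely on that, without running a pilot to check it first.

Yes, she can rely on it. Her cells, dose and timing are ones in which the problem is established: bafilomycin causes endogenous Beclin 1 to become phosphorylated at S90 in HeLa cells that have all the nutrients they need. A fed, drug-treated sample therefore already carries the mark that she wants to attribute to starvation, and measuring against it can make the response look too small. The DMSO samples never meet the drug, so their comparison is free of this effect and needs no pilot.

She should carry out the plan as follows.

1. Plate four matched cultures, and treat them for 3 hours with full medium plus DMSO, full medium plus bafilomycin, HBSS plus DMSO, or HBSS plus bafilomycin.
2. Harvest them on ice with protease and phosphatase inhibitors, and run them side by side with a loading control.
3. Divide the phospho-S90 signal by total Beclin 1 in every lane.
4. Report starvation signaling as the ratio in HBSS plus DMSO minus the ratio in full medium plus DMSO. She should expect very little signal in the fed lane and a clear band in the starved one.
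5. Report flux in each medium as the extra normalized LC3-II that accumulates with bafilomycin over DMSO.
6. Repeat with independent cultures, as she would for any figure.

A phospho-S90 band in the fed bafilomycin lane is expected, and is no reason to discard the blot or blame the medium. In HeLa cells that band depends on reactive oxygen species, and N-acetylcysteine prevents it. The oxidants probably arise from inhibition of the vacuolar ATPase, but her analysis holds whatever their source. She should not add the scavenger to her four cultures, because it has not been shown to leave flux and the starvation signal intact.

The plan is approved as it stands, with the phosphorylation result taken from the two DMSO lanes.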